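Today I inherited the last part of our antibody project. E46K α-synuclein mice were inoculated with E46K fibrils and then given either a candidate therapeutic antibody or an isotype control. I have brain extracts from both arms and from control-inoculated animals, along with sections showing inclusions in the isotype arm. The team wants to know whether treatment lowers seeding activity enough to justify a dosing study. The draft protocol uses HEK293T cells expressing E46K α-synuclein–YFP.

I cannot measure a reduction unless the isotype arm gives a signal. The E46K reporter could leave both arms at background, perhaps because cell division outruns these seeds, and we might discard a useful antibody. I will use full-length E46K,A53T–YFP, keeping E46K for compatibility and adding A53T for faster aggregation. Since the evidence is slim, I will first confirm that inclusion-positive isotype brains exceed control-inoculated brains in that line. Only then will I compare the arms, using each mouse's aggregate fluorescence per cell on day four.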